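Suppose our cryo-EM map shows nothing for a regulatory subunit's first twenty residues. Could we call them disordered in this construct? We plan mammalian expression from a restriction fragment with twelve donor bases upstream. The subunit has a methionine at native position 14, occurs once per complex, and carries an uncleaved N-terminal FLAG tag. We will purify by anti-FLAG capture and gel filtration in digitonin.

Spare bases before a gene, together with an early internal start, raise the possibility that unseen residues are simply missing. Such leaders can apparently produce shortened subunits, probably by downstream initiation, which still assemble and mimic a mobile terminus.

To mislead you, though, the short form must reach the grid, as it can when a partner carries the tag. Your resin grips the subunit's own front end. Anything starting at methionine 14 lacks FLAG and washes away, and there is no second copy in the complex to carry it through. So yes, keep your plan, model the visible residues, and report the first twenty as unresolved and presumably disordered in the tagged construct.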